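Dear student,

An optical instrument cannot tell apart two substances that answer at the same wavelength. In frozen leaves, one of the two light-harvesting photosystems has an emission tail that runs beneath the other's band. Its light inflates estimates of energy passing between them, and retreating to ever longer wavelengths only brings the contamination back.

Likewise, microbiologists estimate dipicolinic acid in spores by boiling them and reading ultraviolet absorbance against buffer. Mutants with almost none can look normal, because something unidentified absorbs there too. Both methods trust a wavelength to belong to one thing. Now to your plan.

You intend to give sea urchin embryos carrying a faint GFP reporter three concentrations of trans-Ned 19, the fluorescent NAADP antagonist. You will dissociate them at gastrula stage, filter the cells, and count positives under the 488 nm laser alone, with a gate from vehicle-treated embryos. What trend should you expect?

You too have two possible contributors to one reading. The drug may trespass as the photosystem's tail does, and your vehicle control, like the buffer blank, contains none of it. I would therefore be unsurprised by a tidy, repeatable climb with dose even if expression never changes. That is only a suspicion in sea urchins, and real induction could sit on top of it.

We do know that trans-Ned 19 can register as GFP without a UV laser. Raise reporter-free siblings in vehicle and each concentration, and dissociate and acquire them identically. The share crossing your vehicle gate will tell you the false-positive rate. Then draw a separate gate for each dose at those siblings' 99.5th percentile, and read your trend from the reporter cells that exceed it.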